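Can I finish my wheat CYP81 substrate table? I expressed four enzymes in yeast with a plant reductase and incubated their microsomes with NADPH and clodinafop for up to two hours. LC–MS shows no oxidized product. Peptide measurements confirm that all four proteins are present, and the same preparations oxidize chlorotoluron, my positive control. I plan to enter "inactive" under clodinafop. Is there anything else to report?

Entering "inactive" could mislabel enzymes that do oxidize clodinafop. Some wheat CYP81s give nothing detectable from clodinafop or pinoxaden in microsomes, yet make small amounts of product in living yeast. Longer exposure might explain this, but that is untested. Your peptide data establish that protein is present, and chlorotoluron validates the assay only for chlorotoluron.

Induce cultures of all four strains and an empty-vector strain, add clodinafop, and incubate for 24 hours. Spin out the cells and compare the supernatants by LC–MS. Look for small oxidation peaks above the empty-vector background, and check their accurate mass and fragmentation. Include a known clodinafop-oxidizing enzyme to validate the format. If you cannot obtain one and everything stays blank, write "not detected in either format" and state that you lacked this control. A positive culture demonstrates turnover but gives no specific activity.

Don't move every herbicide into cultures, though. Nicosulfuron can show the opposite behavior, so start that one in microsomes with NADPH, using maize CYP81A9 on nicosulfuron as the control.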